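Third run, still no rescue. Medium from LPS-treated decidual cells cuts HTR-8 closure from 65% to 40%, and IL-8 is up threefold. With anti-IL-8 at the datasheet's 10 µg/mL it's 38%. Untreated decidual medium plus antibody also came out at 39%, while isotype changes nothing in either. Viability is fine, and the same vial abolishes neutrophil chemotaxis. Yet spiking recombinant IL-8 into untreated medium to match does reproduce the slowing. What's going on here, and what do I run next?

My best bet is a bell-shaped response: HTR-8 cells need some IL-8 to migrate, but too much slows them. The antibody alone drops closure from 65% to 39%, so at 10 µg/mL you are probably going from too much IL-8 to too little and skipping the rescue. Your spike result fits this. The datasheet and neutrophil assay measure blockade, whereas you want to remove only the excess, roughly two thirds of the IL-8.

1. Titrate the antibody first, in twofold steps from 10 µg/mL down to about 0.005, since the window can be narrow. Use both media with matched isotype, preincubating for an hour at 37°C. I'd expect closure to peak at an intermediate dose in LPS medium and only fall in untreated medium. Pick the lowest dose that brings closure near 65% without slowing the control, and retitrate when a batch's IL-8 differs. Include your spiked medium, where you know excess IL-8 is the cause. Rescue there but not in LPS medium points to a second inhibitor, such as CCL2, TNF or leftover LPS.
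2. If the window is too narrow, deplete IL-8 from both media with bead-bound antibody, confirm by ELISA, and add back 0, 0.3, 1, 3 and 10 times the untreated level, alongside mock-depleted controls. Recovery at baseline and slowing at threefold would make your case. This also spares the IL-8 that HTR-8 cells make themselves.
3. If the antibody only ever inhibits, check for azide or another additive that the isotype lacks, and desalt it or try a second clone.

Keep your three runs, since they may be the high-dose end of that curve.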